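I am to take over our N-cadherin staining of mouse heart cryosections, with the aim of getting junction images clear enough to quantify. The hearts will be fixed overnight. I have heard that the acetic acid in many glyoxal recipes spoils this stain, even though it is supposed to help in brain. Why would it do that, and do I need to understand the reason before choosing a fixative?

I should separate the effect from its explanation. The effect is real: overnight in 3% glyoxal with 0.8% acetic acid, mouse heart yields several times lower N-cadherin signal-to-noise than it does without the acid. That holds for at least one antibody. SERCA2, phospholamban and myosin slip by only a fifth or so.

Nobody has pinned down the reason. The acid might interfere with antibody binding. Alternatively, so many hours at very low pH might denature proteins or draw them out of the tissue. The differences among targets do not tell me which, if either, is right.

I am tempted to shorten the fixation or bring the pH to 4–5, but I cannot assume that either removes the penalty. To rely on such a variant, I would first fix matched pieces with and without acid and compare pattern and signal over background at the same microscope settings.

Fortunately, my choice does not depend on the mechanism. I will mix 7.5 mL of 40% glyoxal into 92.5 mL of PBS, add no acid or ethanol, perfuse, and fix overnight at 4 °C.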